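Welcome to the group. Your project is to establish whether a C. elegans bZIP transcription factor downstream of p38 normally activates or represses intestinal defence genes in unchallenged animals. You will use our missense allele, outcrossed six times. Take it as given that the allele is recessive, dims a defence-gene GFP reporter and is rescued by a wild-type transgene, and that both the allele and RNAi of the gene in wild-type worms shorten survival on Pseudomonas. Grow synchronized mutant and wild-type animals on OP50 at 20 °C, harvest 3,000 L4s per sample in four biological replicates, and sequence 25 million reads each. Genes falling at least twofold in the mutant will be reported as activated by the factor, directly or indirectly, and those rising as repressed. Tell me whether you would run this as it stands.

The sampling looks sound to me. Four replicates at 25 million reads should resolve twofold changes, six outcrosses plus rescue make a background mutation unlikely, and OP50 is right for a question about unchallenged animals. Whole worms dilute intestinal signals, but the intestine is a large tissue and many defence genes are enriched there.

What I hesitate over is treating the mutant as an animal without the factor. Suppose p38 signalling were turned right down, then right up. A factor in this position could repress its targets when unphosphorylated and activate them when phosphorylated. Its net effect in resting worms would then depend on the balance between those forms. A missense protein that still bound DNA but no longer responded to p38 would be stuck repressing. Defence genes would fall, and you would call them activated, even if removing the protein left them unchanged or raised them.

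Does your evidence exclude that? Recessiveness and rescue argue against a strong dominant negative, but wild-type protein could displace or compensate for a stuck repressor. The dim reporter fits either account. RNAi seems the best argument, yet it matches the allele only for survival on Pseudomonas. Losing a factor needed for induction during infection could shorten survival whichever way it acts at rest. You haven't told me that RNAi dims the reporter in unchallenged worms, and that is the comparison your interpretation needs.

The allele may well be a simple loss of function, but I am confident these facts don't establish it, and the alternative could reverse your main conclusion. More sequencing of the same two strains would not distinguish them.

So I wouldn't run it as it stands. I would add a deletion null, grown and sequenced alongside the other two strains in four replicates, and assign activation or repression from null versus wild type.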